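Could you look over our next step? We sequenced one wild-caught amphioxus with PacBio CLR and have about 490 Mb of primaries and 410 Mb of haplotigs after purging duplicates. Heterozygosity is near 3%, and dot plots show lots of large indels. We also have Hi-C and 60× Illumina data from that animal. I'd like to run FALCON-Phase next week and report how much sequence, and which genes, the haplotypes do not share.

Check the placement step first, because it can delete exactly what you want to count. It normally keeps only the aligned part of each haplotig, and with your indels you could lose tens of megabases from the ends without any warning.

Record a Merqury baseline, then run default placement and mincing. Compare the minced total with your 900 Mb input, allowing separately for unplaced haplotigs. The loss is not well characterised across genomes, so measure yours, and keep the default if it is small.

Otherwise, change the placement script so that every placed haplotig runs from zero to its full length, with the alignment still fixing its location. Mince again, map the Hi-C reads and phase. Repeat Merqury on the pooled phases, expecting almost no additional missing heterozygous k-mers.

Count differences from unzip-style haplotigs aligned to the phased primaries. Reserve pseudohaplotypes for scaffolding and annotation, since their copied primary sequence disguises hemizygosity. Retained ends could still be misplaced or misphased, and incomplete haplotigs mimic gene loss, so confirm each absence with depth and breakpoint-spanning reads.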